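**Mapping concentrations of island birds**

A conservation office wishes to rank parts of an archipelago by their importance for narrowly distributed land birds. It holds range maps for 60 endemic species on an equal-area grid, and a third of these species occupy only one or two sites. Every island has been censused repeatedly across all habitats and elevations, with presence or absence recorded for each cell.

A lone record usually understates a species' range. When many ranges are just buffers around such records, inverse-area weights make collecting sites look like hotspots, and a constant much larger than the buffer must be added to each area. Here, repeated censuses of every island have established where the birds are absent, so the small ranges are real. Use the ordinary calculation: give each species the weight 1/A, where A is its range area, add the weights in each cell, and rank the cells. Damping would only obscure the true local endemics.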